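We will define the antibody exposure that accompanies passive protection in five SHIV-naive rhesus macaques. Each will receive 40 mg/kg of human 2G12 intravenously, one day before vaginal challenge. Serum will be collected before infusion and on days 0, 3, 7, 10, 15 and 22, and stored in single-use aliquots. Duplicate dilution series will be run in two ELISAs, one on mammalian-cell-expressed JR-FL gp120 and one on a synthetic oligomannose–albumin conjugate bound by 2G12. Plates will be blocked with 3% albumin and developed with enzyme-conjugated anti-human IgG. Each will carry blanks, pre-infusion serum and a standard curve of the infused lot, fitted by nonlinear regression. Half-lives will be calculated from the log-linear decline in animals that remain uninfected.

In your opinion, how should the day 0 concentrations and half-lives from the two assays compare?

2G12 recognises a cluster of oligomannose glycans, which both coatings display. Its affinity for them may differ, but each plate is calibrated with the infused lot, so that difference affects standards and samples alike and cancels. The secondary antibody may recognise macaque IgG, but uninfected animals should have little that binds either coating at the high dilutions needed, and pre-infusion serum will show any background.

The two assays should therefore agree within ordinary ELISA error. With roughly 40 mL of plasma per kilogram and a day of redistribution, I would expect day 0 concentrations of roughly 500–900 µg/mL in both, and closely matching half-lives, probably around one to two weeks.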